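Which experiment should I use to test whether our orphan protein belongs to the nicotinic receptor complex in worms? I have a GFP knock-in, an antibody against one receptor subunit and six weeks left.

I'd look for co-migration on blue native PAGE, backed by a GFP nanobody co-immunoprecipitation. Both use the same extract, leaving time for repeats.

1. In weeks one and two, grow 1 to 2 ml of packed worms per strain, including untagged N2 and, ideally, a strain with an unrelated GFP-tagged membrane protein in the same tissue. Meanwhile, check that your antibody detects the subunit in a membrane fraction, using a null mutant if available.

2. In week three, grind the worms in liquid nitrogen and thaw into 50 mM HEPES pH 7.5, 150 mM NaCl and protease inhibitors. Remove debris at 1,000 g, then pellet membranes at 100,000 g for an hour, since these receptors are scarce.

3. Solubilise for an hour at 4 °C at about 3 to 5 mg/ml protein, comparing 1% Triton X-100 with the gentler 1% digitonin. Keep NaCl at 50 mM for native gel samples. Spin again at 100,000 g so that membrane fragments cannot fake an interaction.

4. Blot native gels for GFP and the subunit, looking for a shared sharp band. Include N2, since tag antibodies can give complex-like background bands.

5. Bind the remaining extract to 25 µl of bead slurry for two hours and wash four times with 0.1% detergent. Elute in SDS sample buffer at 50 to 60 °C, because boiling can aggregate receptor subunits. Blot the input, unbound fraction and eluate for both proteins.

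6. Use weeks four to six for two independent repeats and, if your antibody precipitates, the reciprocal pull-down. Real subunits can co-precipitate in only one direction, so failure there excludes nothing.

Co-migration plus specific co-precipitation supports membership, although a tightly bound accessory protein or chaperone could pass. Co-precipitation alone shows association. Detergent can strip one subunit from an otherwise intact complex, so titrate it down before interpreting a missing native band. These behaviours vary between complexes and labs, so check yours by blotting both proteins across the dilutions.

A negative pull-down means little unless both proteins were solubilised and the bait was captured. If they were, try crosslinking with 1 mM DSP before adding detergent.

If the antibody blots poorly, send the eluates for mass spectrometry, which could also identify the other subunits, so ask about a slot now. While the worms grow, start receptor subunit RNAi or a mutant cross, as loss of the native GFP band, or lost or mislocalised GFP, would be good independent evidence.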